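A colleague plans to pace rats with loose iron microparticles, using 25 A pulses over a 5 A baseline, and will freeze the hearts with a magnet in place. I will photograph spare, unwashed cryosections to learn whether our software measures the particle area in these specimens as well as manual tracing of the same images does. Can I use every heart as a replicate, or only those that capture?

Losing particles during processing is the obvious worry, but freezing under a magnet and leaving sections unwashed addresses it.

The baseline does catch my eye, because a body that is never let go cannot keep striking its target. Your colleague will likely retain the iron and see hardly any paced beats, probably for that reason, and would need long, fully off intervals to pace. For this to mislead you, however, your answer would have to depend on capture. Both of your methods measure the very same image, so whatever happened to that heart is identical on both sides of the comparison.

Use every heart. Sample several fields from each, trace them without seeing the software's values, and plot the paired differences against their means. Treat fields as nested within hearts, and report the bias and limits of agreement as usual.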